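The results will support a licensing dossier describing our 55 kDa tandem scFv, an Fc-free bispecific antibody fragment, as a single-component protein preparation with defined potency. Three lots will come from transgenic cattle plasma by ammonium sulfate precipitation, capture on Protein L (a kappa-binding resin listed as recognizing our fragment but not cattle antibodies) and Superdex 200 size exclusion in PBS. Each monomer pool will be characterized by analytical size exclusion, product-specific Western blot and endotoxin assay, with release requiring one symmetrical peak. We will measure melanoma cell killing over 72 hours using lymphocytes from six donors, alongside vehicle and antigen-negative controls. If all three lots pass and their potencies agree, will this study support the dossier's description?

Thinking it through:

Cattle plasma contains roughly 20 grams of IgG per liter, which makes me question how much weight the resin's listing can bear. Most bovine light chains are lambda, but a minority are kappa, and a listing of no binding does not exclude weak or rare binding. If the fragment were present at an illustrative 100 milligrams per liter, capturing just 0.5% of the IgG would yield as much cattle antibody as product. Ammonium sulfate offers little protection because it precipitates immunoglobulins efficiently.

Would size exclusion rescue this? Superdex 200 can separate 150 kDa from 55 kDa, so most intact IgG should go, but a large peak can tail into the monomer pool. Antibody fragments near 50 kDa would travel with the product, as would much of any carried-over albumin at 66 kDa. The analytical column separates by the same property, so those proteins could sit within one symmetrical peak. A product-specific Western cannot reveal them, and the endotoxin assay measures something else entirely.

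I then ask whether matching potencies would expose the problem. Three lots made by one process could carry similar contamination and agree very well. Inactive bovine protein would distort potency per milligram, while antibody associated with the fragment might cluster it and enhance lymphocyte activation over 72 hours. That second possibility is more speculative, but neither control excludes it, since the effect could still require the target antigen.

Donor variability worries me less, because six donors allow a reasonable comparison of lots, and endotoxin, another possible lymphocyte stimulus, is already measured.

As designed, the study would not support the single-component description, even if every lot passed. I am confident of that gap, though the amount of contamination is unknown. Before filing, analyze each pool by quantitative mass spectrometry for bovine proteins, particularly immunoglobulins and albumin. If they are appreciable, add an orthogonal purification step, such as ion exchange, and establish potency again on the cleaner material.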